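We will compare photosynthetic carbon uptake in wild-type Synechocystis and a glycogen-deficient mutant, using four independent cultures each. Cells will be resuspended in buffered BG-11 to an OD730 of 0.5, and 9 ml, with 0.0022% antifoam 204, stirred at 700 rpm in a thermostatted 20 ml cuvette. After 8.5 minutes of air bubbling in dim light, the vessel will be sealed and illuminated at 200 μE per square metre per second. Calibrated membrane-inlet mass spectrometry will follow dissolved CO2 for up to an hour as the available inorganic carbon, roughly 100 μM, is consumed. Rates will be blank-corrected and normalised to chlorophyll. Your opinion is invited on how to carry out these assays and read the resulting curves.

Let's start with what the sealed vessel holds. We have about 0.9 µmol of inorganic carbon, and fixing it releases roughly 0.9–1.2 µmol of oxygen, allowing for nitrate reduction. Even if all of that stayed dissolved, we would go from about 240 µM to 340–370 µM, or around one and a half times air saturation. Any headspace would absorb much of it. Substantial inhibition would more plausibly need several times air saturation, especially as these cells concentrate CO2 around Rubisco. Carbon runs out before we get there, so oxygen is unlikely to distort the comparison.

Next, if the spare 11 ml is air, it holds roughly 0.2 µmol CO2, about a fifth of the dissolved pool. Its gradual entry would make absolute uptake look somewhat low, and a cell-free blank would not reproduce that. We can lower the stopper to the liquid or account for the gas, keeping the geometry identical between strains.

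We also measure CO2 while most of the carbon is bicarbonate. They equilibrate over tens of seconds, against a drawdown lasting tens of minutes, so we can follow the broad curve well. The lag matters proportionally more just after illumination and near exhaustion, and a run with carbonic anhydrase would show its size before we interpret fine differences in affinity.

So we can go ahead essentially as planned, calibrating with bicarbonate in the same buffer at the assay temperature. We should expect a brief induction, a fairly steady decline, and a tail as carbon becomes limiting. We then plot rate against remaining carbon and compare strains at matched concentrations, reporting rates per OD as well as per chlorophyll in case pigmentation differs. A lower plateau in the mutant would mean lower net uptake capacity at this light level, consistent with losing glycogen as a carbon sink.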